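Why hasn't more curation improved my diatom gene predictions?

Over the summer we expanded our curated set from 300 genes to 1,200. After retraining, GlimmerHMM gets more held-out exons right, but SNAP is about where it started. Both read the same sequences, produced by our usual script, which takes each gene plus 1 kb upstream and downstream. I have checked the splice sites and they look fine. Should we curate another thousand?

Try changing that 1 kb first. The DNA beside each gene trains the intergenic model that candidate exons compete against. For SNAP, an unsuitable length can erase the gain from several times as many genes, and the penalty can grow with the training set. GlimmerHMM tends to react much less, so its improvement does not clear your export.

Keep one chromosome for final testing and separate genes for tuning. Cut the same training genes with 250, 500 and 1,000 bases on each side, recalculate exon positions, and verify the gene counts. Build all six models and run them over the chromosomes carrying your tuning genes.

Score only inside the curated coding spans, requiring both exon edges to match. Compare correct/reference and correct/predicted exon ratios, and pick a length for each program independently. See whether the order holds when you resample the training genes, then use the test chromosome once.

SNAP may well prefer 250, but support for that value is limited and the mechanism is unproven. Treat gaps of a point or two as possible noise, and recheck whenever you add genes.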